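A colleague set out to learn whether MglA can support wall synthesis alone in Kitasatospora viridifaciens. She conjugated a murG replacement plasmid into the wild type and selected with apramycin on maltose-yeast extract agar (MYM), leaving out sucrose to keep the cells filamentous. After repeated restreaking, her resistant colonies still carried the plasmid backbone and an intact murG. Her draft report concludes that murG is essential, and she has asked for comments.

The conclusion goes beyond what these plates can show. Avoiding sucrose seems sensible, since it induces wall-deficient cells. However, a murG deletion can be unrecoverable on MYM even though the established mutant grows and sporulates normally there. She needs to choose the medium for recovery separately from the medium for comparison.

She should repeat the selection at 30°C on L-phase medium (LPMA), which contains 20% sucrose, overlaying with apramycin at 50 µg/mL and nalidixic acid after about 20 hours. Colonies may take a week, and plates should be kept for two. Above all, she should restreak and screen for backbone loss on LPMA, because the second crossover is what removes murG.

Sensitive PCR must then exclude intact copies, as these cells hold several chromosomes. Confirmed mutants should go promptly onto MYM, before prolonged osmotic stress selects variants that proliferate without walls. She can compare independent isolates with the parent after seven days.

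The evidence is qualitative and the mechanism is unsettled. Parallel MYM selection, with a dispensable gene deletion as a control, will help separate medium effects from delivery problems.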